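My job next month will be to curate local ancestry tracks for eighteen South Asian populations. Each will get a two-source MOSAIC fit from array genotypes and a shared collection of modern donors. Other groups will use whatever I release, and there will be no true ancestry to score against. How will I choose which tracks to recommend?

The first instinct would be to sort by source Fst and recommend the top of the list. That would be close to arbitrary, because in real human fits this Fst is nearly unrelated to expected accuracy. I need Rst, which asks how differently the donors relate to the two sources. It accounts for only around a tenth of the variance in expected accuracy, so I must read the two together.

1. I will give each segment to its most probable ancestry, producing partial genomes for sources a and b. Fits with almost no minor ancestry go aside, since Fst estimation fails there.

2. I will estimate Fst, or F, between a and b and between each source and every panel p. I will use Weir–Cockerham with site-specific counts, summing numerators and denominators before dividing.

3. I will obtain Rst by averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across panels.

4. From haploid probabilities X at G positions, I will calculate E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] and average over ancestries. It exceeds true accuracy by an amount that varies with Rst, so I cannot subtract a fixed correction.

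5. With no established cutoff available, I will inspect the fits lowest in Rst. Is one panel closest to both sources? Would fewer sources do? Does GLOBETROTTER agree on the date? Such fits can give much younger dates despite tight intervals.

6. For those fits, I will simulate the fitted event with the sources withheld, and see whether poorer donors lower Rst and true accuracy together. In simulations, low Rst marks poor surrogates and closer donors improve accuracy. In my data it might instead mean that a bad fit has blurred the sources. If the panels are implicated, I will try closer donors first.

Every track will carry all three statistics, and my recommendations will rest on Rst with E[r²].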